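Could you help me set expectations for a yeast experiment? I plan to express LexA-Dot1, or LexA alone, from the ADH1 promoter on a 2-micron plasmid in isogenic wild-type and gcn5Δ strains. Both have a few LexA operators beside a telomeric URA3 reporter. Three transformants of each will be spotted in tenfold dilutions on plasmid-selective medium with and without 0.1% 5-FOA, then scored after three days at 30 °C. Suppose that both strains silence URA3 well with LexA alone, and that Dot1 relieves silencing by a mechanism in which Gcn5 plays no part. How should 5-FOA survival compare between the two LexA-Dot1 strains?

Growth on 5-FOA requires URA3 to stay silent, so the comparison depends on whether enough LexA-Dot1 reaches the reporter in each strain.

One concern is that losing Gcn5, a transcriptional coactivator, could lower ADH1-driven expression or plasmid copy number, weakening derepression and mimicking a mechanistic requirement. However, a strong promoter on a few tens of plasmid copies should supply, roughly, ten thousand or more fusion molecules per cell. In a nucleus of about 3 femtolitres, that is several micromolar, whereas LexA binds its operators at nanomolar concentrations and there are only a few sites to fill. Even allowing for nonspecific DNA binding and incomplete nuclear import, expression would probably have to fall tens of times to empty them. A plausible drop of twofold or threefold should leave occupancy nearly unchanged.

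A second concern is that gcn5Δ cells grow more slowly, which could be mistaken for drug sensitivity. Three days allows roughly 25 to 30 doublings even at 2.5 to 3 hours each, against about 20 for a visible colony. Colonies may be smaller, but the drug-free plates and the mutant's LexA control account for this.

Both LexA-Dot1 strains should therefore survive poorly on 5-FOA, and to a similar degree, probably falling several tenfold dilution steps below their own LexA controls. Deleting GCN5 should not restore resistance. Survival should be scored by the last dilution that grows relative to the drug-free plate, rather than by colony size.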